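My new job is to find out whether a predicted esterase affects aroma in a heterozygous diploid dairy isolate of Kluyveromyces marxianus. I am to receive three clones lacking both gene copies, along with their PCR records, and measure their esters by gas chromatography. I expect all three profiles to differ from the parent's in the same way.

What else might these clones share? With *KSR1* in SC5314-derived *Candida albicans*, every recovered null can be homozygous over most of the chromosome. Mine is another species, but the PCR records cannot exclude the same thing, and three matching aromas could then reflect the background.

I need the immediate parent too. I'll sequence all four and look for stretches where its roughly equal allele counts collapse to one allele. Clones like that can't tell me what the esterase does. I'll book the chromatograph once I have clones with the parent's heterozygosity intact.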